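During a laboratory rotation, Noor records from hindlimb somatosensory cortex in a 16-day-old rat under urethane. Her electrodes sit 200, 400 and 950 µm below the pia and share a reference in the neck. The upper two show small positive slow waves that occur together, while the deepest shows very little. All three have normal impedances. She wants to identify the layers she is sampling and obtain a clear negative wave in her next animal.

**1. Is the quiet electrode faulty?**

Probably not, because it lies close to the expected minimum. At days 14–16, delta reverses gradually around 750–900 µm, in layers IV–V. Her upper electrodes are in the positive superficial layers, although 400 µm would be the reversal in an adult.

**2. Should a smaller brain not have shallower landmarks?**

No, because layer thickness is already adult-like and polarity follows synaptic currents. Adults have strong middle-layer sinks and are most negative in layer V. Those sinks are immature in pups, so layer VI dominates and its return currents make the upper layers positive. Scaling adult depths down moves the electrodes the wrong way.

**3. What should she do next?**

She should aim for layer VI, estimated at 1,500–1,600 µm. Because the evidence comes from few animals, she should first profile several pups with a linear probe. She can plot mean squared voltage at 0.5–3 Hz against depth below the pia, confirm opposite signs across the trough, and take its median depth. Marked tracks will give the layers once histological depths are divided by √(section area after processing/area before).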